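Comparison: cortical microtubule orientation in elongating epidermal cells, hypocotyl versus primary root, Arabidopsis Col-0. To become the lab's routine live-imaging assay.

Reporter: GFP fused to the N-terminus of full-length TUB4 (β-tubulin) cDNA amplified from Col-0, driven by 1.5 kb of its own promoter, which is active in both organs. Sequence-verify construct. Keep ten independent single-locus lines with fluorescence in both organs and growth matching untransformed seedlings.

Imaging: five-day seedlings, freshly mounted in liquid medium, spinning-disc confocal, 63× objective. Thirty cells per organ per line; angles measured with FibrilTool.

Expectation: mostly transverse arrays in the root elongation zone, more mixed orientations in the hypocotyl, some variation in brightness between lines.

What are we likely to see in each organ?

The expected orientations are biologically reasonable, and the optics are adequate to resolve them. Fresh mounting limits stress-induced reorientation, ten independent lines address insertion effects, and normal growth argues against serious disruption of the arrays. The promoter is active in both organs, so both should contain the fusion protein.

The position of the tag needs more thought. Beta-tubulin's first four residues, Met-Arg-Glu-Ile, are the conserved signal through which excess free tubulin can trigger destruction of its own mRNA, and they must be at the very start of the nascent chain. Placing GFP ahead of them should remove the fusion from any such feedback, even under its native promoter. The tag may also handicap folding or incorporation relative to native tubulins. Either effect could leave much of the fluorescence outside microtubules.

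The selection criteria would not catch this. Unincorporated GFP-tubulin still glows, and seedlings can grow normally on their endogenous tubulin. Nor need the two organs be affected equally, since they differ in tubulin isotype mixture and cell structure. Hypocotyl cells have large vacuoles and a thin cortical cytoplasm, so filaments can stand out against a soluble pool. Young elongating root cells have more cytoplasm behind the cortex, where that pool could obscure them. FibrilTool would still return an angle from such images, but it might reflect cell edges or noise.

I would therefore expect discernible arrays of mixed orientation in the hypocotyl, with a substantial risk of diffuse fluorescence and few measurable filaments in the root, even though its real arrays are probably transverse. The construct should become the routine assay only after the first transformants have been checked at 63× for distinct filaments in elongating root cells, with that criterion replacing fluorescence alone when choosing lines.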